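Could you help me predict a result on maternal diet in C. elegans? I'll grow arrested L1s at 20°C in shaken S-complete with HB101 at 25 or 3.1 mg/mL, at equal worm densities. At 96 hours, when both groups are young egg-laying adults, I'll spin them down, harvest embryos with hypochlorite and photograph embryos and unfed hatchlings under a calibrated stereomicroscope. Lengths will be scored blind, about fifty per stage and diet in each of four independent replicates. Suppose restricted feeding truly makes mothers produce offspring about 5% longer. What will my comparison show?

Restricted worms develop more slowly, so at 96 hours they may be somewhat younger developmentally, and maternal age affects egg size. To erase a 5% difference, though, the gap would need to be substantial, roughly a day of adulthood, and both your groups are young egg-laying adults. Younger mothers also tend to make smaller eggs, so a modest lag would only trim your effect.

Five percent is roughly 2.5 µm on a 50 µm embryo and 12 µm on a 250 µm hatchling, which means of fifty blind measurements across four replicates should resolve. Your comparison should show embryos and hatchlings from restricted mothers averaging about 5% longer.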